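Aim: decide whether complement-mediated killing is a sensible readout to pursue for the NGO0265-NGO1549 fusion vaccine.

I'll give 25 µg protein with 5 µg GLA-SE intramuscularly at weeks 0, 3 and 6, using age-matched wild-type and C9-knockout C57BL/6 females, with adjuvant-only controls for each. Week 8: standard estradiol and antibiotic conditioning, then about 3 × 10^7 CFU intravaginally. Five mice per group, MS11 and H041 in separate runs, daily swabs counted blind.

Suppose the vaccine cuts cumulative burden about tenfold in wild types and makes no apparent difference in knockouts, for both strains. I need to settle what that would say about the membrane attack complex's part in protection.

Let's start with what the knockout removes. Without C9, mice still deposit C3 fragments, release C5a and recruit phagocytes, but cannot complete the membrane attack pore. If opsonisation alone were enough, we would expect protection to survive.

What else differs between our groups? The knockouts might carry a different baseline burden because of their flora, substrain or complement defect. We compare each vaccinated group with its own adjuvant control, so a shared shift cancels. That would fail if knockout controls cleared so quickly that there was no room to see a tenfold reduction. It would take a large colonisation defect, which losing C9 gives us little reason to expect, and our daily swabs would reveal it.

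A weaker vaccine response in knockouts would not cancel, because only the vaccinated groups would suffer from it. However, complement helps B cells chiefly through C3 fragments, well upstream of C9. After three adjuvanted doses, antibody would have to fall substantially to abolish protection, and that is unlikely. Titres in prechallenge sera would confirm this easily.

Could we be missing residual protection? With five mice per group, a twofold benefit could easily hide, especially as C5b-8 retains some membrane activity. Missing the full tenfold effect with both strains is much less likely, so this only limits how absolute our claim can be.

We would conclude that the membrane attack complex is needed for most of the measurable protection against both strains in this model, with the difference in vaccine effect between genotypes as the supporting comparison. Phagocytes may still contribute, but they appear insufficient without C9. Complement-mediated killing is a sensible readout to pursue, and our next step is a serum bactericidal assay against MS11 and H041 using human complement, since gonococci selectively recruit human complement inhibitors.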